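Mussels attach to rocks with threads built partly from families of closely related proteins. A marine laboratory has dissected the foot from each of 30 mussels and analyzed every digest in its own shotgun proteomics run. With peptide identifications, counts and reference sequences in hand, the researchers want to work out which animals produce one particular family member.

Write each exclusive peptide's signal as protein contribution plus background. Without the gene, background can remain, so two detections cannot prove presence and zero may be unattainable.

Intact protein raises peptides throughout its sequence, whereas background is sparse and weak. Hence plot mean exclusive-peptide count against coverage, defined as 100 × exclusively covered residues / residues so covered in any mussel. Given two clusters, high on both means present, and low on both means probably absent.

Pooling with tandem mass tags spreads signal into negative channels, so there compare intensities against same-batch negatives. Either way, confirm independently.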